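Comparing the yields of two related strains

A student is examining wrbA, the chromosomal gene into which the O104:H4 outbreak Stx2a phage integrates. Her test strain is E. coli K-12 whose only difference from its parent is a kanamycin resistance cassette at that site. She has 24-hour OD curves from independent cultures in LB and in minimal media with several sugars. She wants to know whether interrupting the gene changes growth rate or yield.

Begin by establishing what the strain contains. When K-12 carries the outbreak prophage or a close relative, final OD can be a poor measure of growth. Such a lysogen can track its parent in plain LB and then decline early in stationary phase to roughly 10-30% of the parental endpoint, apparently through induction and lysis. In that case, phage-to-chromosome copy ratios are needed in each medium before yield is given a metabolic meaning.

Here the site holds only a resistance cassette. There is no Stx2a prophage to induce, so the ordinary growth comparison is appropriate and phage assays would add nothing.

1. Subtract the matching medium blank from each reading, and confirm that the values lie within the instrument's linear range.

2. Plot ln(OD) against time for each culture. Fit the straight exponential portion to obtain the slope μ, and calculate doubling time as ln(2)/μ. If nutrients carried over from an LB starter cause two phases in minimal medium, use the second.

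3. Read the yield at the plateau, using the same rule for both strains. Mark any culture still growing at 24 hours, since its endpoint reflects rate or lag as well as yield.

4. Divide the test strain's yield by the parent's from the same medium and run.

5. Average technical wells within each independent culture. Report mean doubling times and yield ratios with confidence intervals calculated across the independent cultures.

A reproducibly lower plateau can then be reported as reduced growth yield on that medium, and a shallower slope as slower growth. If the strains agree, the intervals show how large an effect could have been missed. As with any insertion mutant, assigning a defect to the gene itself requires complementation, because a cassette can affect neighboring genes.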